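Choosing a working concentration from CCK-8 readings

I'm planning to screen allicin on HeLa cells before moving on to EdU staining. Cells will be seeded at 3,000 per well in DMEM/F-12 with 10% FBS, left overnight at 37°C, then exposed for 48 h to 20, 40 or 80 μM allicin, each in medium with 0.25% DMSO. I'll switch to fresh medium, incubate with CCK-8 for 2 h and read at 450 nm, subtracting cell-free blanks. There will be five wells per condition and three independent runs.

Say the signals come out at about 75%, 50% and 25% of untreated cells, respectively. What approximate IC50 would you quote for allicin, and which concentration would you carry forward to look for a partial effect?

Let's start with what we are dividing by. Our treated wells contain allicin and 0.25% DMSO, while untreated wells may contain neither, so any solvent effect would not cancel. HeLa cells generally tolerate that much DMSO for 48 h with little change. It is also constant across the doses, so it cannot by itself produce the fall from 75% to 25%.

We can put a size on it. Suppose DMSO alone lowered the signal by a fairly generous 10%. Our corrected values would be about 83%, 56% and 28%, and the midpoint would move from 40 to roughly 46 μM. We would pick the same working concentration. The solvent would have to remove about a third of the signal before 40 μM became merely a mild dose, which is implausible here.

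Next we ask whether the wells differ chemically when we read them. Allicin reacts with thiols and might disturb the dye chemistry in a way that plain blanks would miss. However, we replace the medium before adding CCK-8, and little reactive allicin is likely to remain after two days in warm serum-containing medium. The background should therefore subtract properly. What remains is the reducing activity of the attached cells, which can fall through slower division, death or lower metabolism. EdU will help us see how much involves reduced DNA synthesis.

So we would quote an IC50 of approximately 40 μM, specified as nominal allicin concentration in a 48 h CCK-8 assay, with the neighbouring doses bracketing it well. We would carry 40 μM forward for a partial effect, alongside a 0.25% DMSO control, keeping cell density and medium volume per cell comparable. If there is room for a second, gentler condition, 20 μM is the one to add.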